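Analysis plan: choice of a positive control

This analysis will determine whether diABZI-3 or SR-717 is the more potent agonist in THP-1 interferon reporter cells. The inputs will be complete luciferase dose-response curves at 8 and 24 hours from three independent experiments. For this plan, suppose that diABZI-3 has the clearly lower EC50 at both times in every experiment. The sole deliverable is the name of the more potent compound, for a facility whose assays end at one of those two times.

We will rank the compounds by comparing their log EC50 values, paired by experiment, at each reading. Readout time becomes a problem when the size of a potency gap is quoted as a general property, and this pair's gap widens greatly from 8 to 24 hours. Our question concerns only the order, which is the same at both times the facility uses. Later readings and onset measurements would therefore add nothing to the decision. Given the supposed curves, we will name diABZI-3 as the more potent agonist at 8 and 24 hours.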